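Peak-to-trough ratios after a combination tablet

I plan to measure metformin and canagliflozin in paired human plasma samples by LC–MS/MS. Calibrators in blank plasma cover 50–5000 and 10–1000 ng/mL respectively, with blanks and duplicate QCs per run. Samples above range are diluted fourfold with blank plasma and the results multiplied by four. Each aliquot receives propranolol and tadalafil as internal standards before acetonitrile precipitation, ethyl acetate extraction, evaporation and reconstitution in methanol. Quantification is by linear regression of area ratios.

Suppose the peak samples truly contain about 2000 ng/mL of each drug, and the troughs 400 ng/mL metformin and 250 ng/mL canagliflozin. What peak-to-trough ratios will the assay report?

The only sample result above range is peak canagliflozin, at 2000 ng/mL. Fourfold dilution brings it to 500 ng/mL, comfortably within calibration. Both metformin concentrations and trough canagliflozin can be read directly. If metformin were also read from the diluted peak aliquot, its 500 ng/mL would likewise be in range.

Because only the peak is diluted, any dilution bias would pass straight into the ratio. The procedure assumes that diluted samples behave like the plasma calibrators, and blank plasma preserves that condition by keeping protein, salt and lipid content broadly unchanged. Canagliflozin's strong protein binding is no obstacle, since acetonitrile releases the drug and total concentration is measured. Pipetting should contribute only a few percent of error. Multiplying by four scales the result and its absolute error together, without increasing relative error. Even a 5% bias would only move a ratio of 8 to 7.6 or 8.4.

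A second concern is that polar metformin may extract incompletely and be imperfectly tracked by propranolol. However, a constant fractional loss cancels against calibrators, and a patient-specific effect largely cancels between paired samples. A substantial distortion would require recovery or ion suppression to change markedly between one person's peak and trough, which nothing here suggests.

The assay should report peak-to-trough ratios of about 5 for metformin (2000/400) and about 8 for canagliflozin (500 × 4/250), within ordinary analytical error.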